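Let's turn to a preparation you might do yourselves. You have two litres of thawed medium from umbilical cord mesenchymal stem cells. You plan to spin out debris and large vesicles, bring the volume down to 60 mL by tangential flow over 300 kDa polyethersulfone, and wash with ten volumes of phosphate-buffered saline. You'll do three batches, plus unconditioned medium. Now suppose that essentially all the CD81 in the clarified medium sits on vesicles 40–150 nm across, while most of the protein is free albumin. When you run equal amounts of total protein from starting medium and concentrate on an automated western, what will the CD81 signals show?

We will see a much stronger CD81 signal in the concentrate than in the starting medium, where it may be barely detectable. Unconditioned medium should show essentially none.

The reason lies in what the membrane keeps. We might wonder whether vesicles escape into the filtrate along with the protein, but a 300 kDa membrane has pores of very roughly 10–30 nm, smaller than our 40–150 nm vesicles. Losing a few of the smallest would trim the yield, but to erase the enrichment we would have to lose vesicles as readily as albumin. At 66 kDa and about 7 nm across, albumin passes far more easily. Much of it leaves as we reduce the volume, and ten wash volumes remove most of the remainder.

Because we load equal total protein, we are comparing CD81 per microgram. The gain therefore needn't match the roughly 33-fold reduction in volume. If, for illustration, we keep 70% of the vesicles and 2% of the protein, we get a 35-fold enrichment. Each batch should show the same clear increase.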